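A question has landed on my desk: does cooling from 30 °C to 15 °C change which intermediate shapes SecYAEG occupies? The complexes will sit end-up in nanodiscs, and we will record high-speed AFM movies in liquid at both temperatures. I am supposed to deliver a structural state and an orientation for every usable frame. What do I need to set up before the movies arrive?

My first instinct is to rotate candidate structures against each frame and keep the highest correlation. But the top and bottom of a frame are recorded at different times, and the complex moves in between. In simulated images of this very system, such motion more than halves exact-state accuracy, even with the tip known and tilt restricted. That holds for one tip and one jitter level, possibly rougher than ours. Still, intermediates are exactly what I have to tell apart.

So I need a network that classifies and denoises together, trained on images with that motion built in. It largely prevents misassignment within its own simulator and structures. Its real-frame assignments agree with independent structural evidence, though only a few images from one condition support that.

First, I will simulate the transition with all-atom molecular dynamics and cluster the snapshots into states. That means over a month on the cluster.

Second, I will render 36×36 images at 0.8 nm/pixel, varying tip radius over 1–3 nm, half-angle over 5–30°, tilt within ±20° and position within ±3 pixels, with any in-plane rotation.

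Third comes the crucial part. In a copy of each image, I will displace every line from the initial pose, using Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° rotation, then add 0–0.3 nm white noise. My starting caps are 1.2 nm, 5° and 10°. They must cover the distortion at both temperatures, because accuracy falls steeply when displacements greatly exceed them.

Fourth, I will train a vision-transformer autoencoder on 6.4 million min–max-scaled pairs for 20 epochs, with loss 100 × mean squared error + classification cross-entropy. That adds days on GPUs.

Fifth, I will remove stage height from the real frames, center and crop them, and run the network.

Sixth, I will fit each assigned cluster center to the denoised image in 5° steps, which gives a workable orientation of unmeasured accuracy.

I will book the cluster today and train one network for both temperatures, with caps set by the more distorted movies.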